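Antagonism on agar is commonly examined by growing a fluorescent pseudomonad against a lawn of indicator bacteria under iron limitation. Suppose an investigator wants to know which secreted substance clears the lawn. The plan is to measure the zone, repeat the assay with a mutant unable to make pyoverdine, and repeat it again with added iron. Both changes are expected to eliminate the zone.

Leave the inhibitor unnamed until a purified compound reproduces the zone at the producer's level. Mutation and iron both silence pyoverdine synthesis, so their agreement is not independent evidence. In Pseudomonas putida W15Oct28, they can remove antagonism that pyoverdine alone does not explain, which is reason to check other producers.

Using the original agar and indicator, test pure pyoverdine alone and beside the mutant, with solvent and iron-loaded controls. A matching zone from the compound alone, lost upon iron loading, establishes sequestration. Without that evidence, conclude only that the gene and low iron are required.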